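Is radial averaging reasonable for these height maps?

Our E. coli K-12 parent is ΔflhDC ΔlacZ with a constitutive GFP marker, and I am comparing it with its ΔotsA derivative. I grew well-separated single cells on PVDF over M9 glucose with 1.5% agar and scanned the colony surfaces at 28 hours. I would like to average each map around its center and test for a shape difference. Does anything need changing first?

Your plan is fine. Radial averaging runs into trouble when flagellated cells move over the membrane, which hard agar underneath does not prevent. They then form irregular colonies, and a ΔfliC parent is the remedy. Your strains are both ΔflhDC, so they lack the master regulator of flagellar genes and already make no flagella. Deleting *fliC* would add nothing.

Go ahead with the scans you have. After the routine look at outlines, calculate one radial profile per colony, overlay independent replicates, and compare height, diameter and local slope between the genotypes.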